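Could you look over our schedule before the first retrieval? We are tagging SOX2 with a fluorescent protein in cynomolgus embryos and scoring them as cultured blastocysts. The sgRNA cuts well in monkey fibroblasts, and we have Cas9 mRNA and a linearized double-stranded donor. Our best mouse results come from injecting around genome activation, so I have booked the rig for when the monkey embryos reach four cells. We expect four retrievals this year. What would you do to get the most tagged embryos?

Rebook the rig for the day of fertilization, because that is the change that matters most. The benefit of later injection in mice does not appear to carry over to cynomolgus embryos. Expect zygotes to do best, 2-cell embryos much worse and 4-cell embryos worst. Mouse 2-cell embryos have a long G2 phase and open chromatin, which cleaving monkey embryos may lack, though the cause has not been established. Injecting all four cells will not compensate if each is much less likely to integrate the donor.

Here is how I would proceed.

1. Prepare Cas9 mRNA at 100 ng/µl, sgRNA at 50 ng/µl and donor at 100 ng/µl. Each homology arm should be about 800 bases long.
2. Add CasRx mRNA at 100 ng/µl and three or four guides against POLQ transcripts at 50 ng/µl each. Briefly lowering POLQ suppresses microhomology-mediated end joining, leaving more breaks for homology-directed repair. I would not substitute siRNA, which may leave the transcript intact, or add Ku70 and Rad52 knockdown, which is unreliable and can harm development in combination.
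3. Make a matching mix with control guides, and divide each retrieval between the two mixes.
4. Watch the embryos from about six hours after sperm injection. Once a zygote shows two pronuclei, inject 1–3 pl.
5. Reserve a few embryos from each group to confirm knockdown by quantitative RT-PCR.
6. Culture the rest and report fluorescent blastocysts per injected embryo, keeping arrested embryos in the denominator. Sequence both junctions in the positives.
7. Compare the mixes within retrievals over at least three rounds, since some loci may benefit little.

The timing advice has a slender evidence base, and the best hour within the zygote stage is unknown. If you still favor four cells, make that group beat zygotes from the same retrieval before adopting it. Cas9 protein or another donor format could behave differently. Also, the monkey evidence ends at cultured embryos, and the knockdown's genomic safety has barely been examined.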